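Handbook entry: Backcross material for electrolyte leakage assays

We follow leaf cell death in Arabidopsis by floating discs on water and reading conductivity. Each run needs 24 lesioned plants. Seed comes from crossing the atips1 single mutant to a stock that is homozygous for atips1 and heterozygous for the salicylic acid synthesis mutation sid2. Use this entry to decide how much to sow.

1. Induce some plants of the heterozygous stock beside atips1 controls, matching age, light and day length. Although sid2 is normally recessive, one copy can prevent atips1 lesions. The evidence covers one allele combination, so check ours.

2. Calculate the lesioned fraction as p = (a + b)/2, where a and b are the lesion frequencies with zero and one sid2 allele. The backcross produces these classes equally. Assuming recessiveness predicts that every plant will be usable, but clean heterozygotes cut p to 0.5. Selfing the stock would be worse, giving three clean plants per lesioned one.

3. Choose the plant number N so that Np − 2√(Np(1−p)) is at least 24. This covers chance shortfalls with about 97.5% confidence. At p = 0.5, raise 64 plants, and sow extra for failed germination.

4. Induce the family and controls at the same age, because later induction gives fewer lesions and can resemble suppression.

5. Genotype before punching discs. Lesioned plants should have two functional SID2 copies and clean plants one, which distinguishes suppression from failed induction.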